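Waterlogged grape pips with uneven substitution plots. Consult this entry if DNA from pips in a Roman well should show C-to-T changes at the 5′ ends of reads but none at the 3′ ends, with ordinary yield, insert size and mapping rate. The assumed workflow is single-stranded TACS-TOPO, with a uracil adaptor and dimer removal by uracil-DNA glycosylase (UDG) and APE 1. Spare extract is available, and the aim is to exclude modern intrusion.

These plots arise because aging converts some cytosines to uracil, which is sequenced as T. Single-stranded libraries normally display this at both ends. With ancient DNA in TACS-TOPO, the uracil adaptor and digestion wipe out the 3′ rise while sparing the 5′ rise and routine quality figures. The lopsided plot is therefore no reason to call the pips modern.

To locate the loss, prepare a library from an extract known to be damaged and divide it immediately before digestion. Give only one portion the enzymes, sequence both lightly, and plot substitutions from each end.

- If only the digested portion loses its rise, retire the digestion.
- If both retain it equally, digestion can stay.
- If neither has it, examine read trimming and compare a library made with the adaptor described next.

In the first case, rebuild from spare extract with neither enzyme, using a first adaptor whose uracil is replaced by dSpacer, a stable baseless residue. Inspect a gel, since very scant input leaves more dimers this way, and judge the pips from the new libraries.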